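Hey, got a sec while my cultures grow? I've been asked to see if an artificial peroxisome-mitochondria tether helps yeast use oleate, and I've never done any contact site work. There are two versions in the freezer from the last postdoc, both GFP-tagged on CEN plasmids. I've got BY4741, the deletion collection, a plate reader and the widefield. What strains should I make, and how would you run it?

Sure! I'd start with wild type, pex34Δ and fzo1Δ in mind, but only build the first two: both proteins are implicated in this contact, but fzo1Δ loses mitochondrial DNA and can't grow on oleate anyway. Add cit2Δ, which makes cells depend on the carnitine shuttle to move acetyl units to mitochondria, and pox1Δ as your no-growth control. Wild type may already have all the contact it needs, so a benefit could show only in a mutant.

Sequence both plasmids first to learn the anchors, promoter and marker. A GAL promoter would need swapping, since galactose is itself a carbon source. Transform each strain with each tether and empty vector, plus ideally a single-anchor GFP control, and keep three transformants of each.

On the widefield, check the tethers in a strain with Pex3 tagged with mCherry, using a blue mitochondrial marker or far-red MitoTracker. You want GFP where the organelles meet and a larger fraction of peroxisomes touching mitochondria than in the control, without big clumps. Score about 100 cells blind, after oleate induction.

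For growth, preculture overnight in selective medium with 0.3% glucose, wash, and transfer to selective medium with 0.1% oleate and 0.5% Tween 40, buffered to pH 6. Give cit2Δ a little L-carnitine, around 10 mg per litre, because yeast can't make it. Spot fivefold dilutions on agar of that recipe and photograph over five to ten days at 30°C. Include glucose, glycerol and Tween-only plates to catch toxicity, general respiratory effects and background growth.

Oleate clouds the medium and BY4741 grows poorly on it, so plate reader curves can mislead. For numbers, grow flasks from OD 0.1 and read washed samples daily for four days.

Better growth on oleate but not glycerol, seen only with the complete tether, is your hit. If everything barely grows, add 0.1% yeast extract and check that the plasmids are retained.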